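Can a positive control work while the assay misses its target? In yeast, an antibody can recover RNA–DNA hybrids from a constantly active gene's purified DNA yet miss those at a heat shock gene, which probably disintegrate during extraction. Survival of a stable structure says little about an unstable one.

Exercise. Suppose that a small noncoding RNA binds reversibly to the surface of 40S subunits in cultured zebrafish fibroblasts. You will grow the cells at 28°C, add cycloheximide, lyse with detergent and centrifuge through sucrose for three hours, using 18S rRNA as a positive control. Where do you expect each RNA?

Solution. Like the stable hybrids, 18S will appear where it belongs, at 40S, 80S and in polysomes. The small RNA, like the induced hybrids, may not last through processing. It could remain near the top and be mistaken for unbound RNA.

A fixation series would test that suspicion in fish cells, provided it goes well past the usual mild doses, since a labile RNA can require about 2% formaldehyde. Treat cells with 0, 0.5, 1, 2 and 3% for 10 minutes at room temperature, quench, and sonicate, which fixed polysomes should withstand. An RNA that was being shed should shift progressively into ribosomal fractions. Accept the wider peaks, and use the dose where the shift ends or the highest giving efficient lysis.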